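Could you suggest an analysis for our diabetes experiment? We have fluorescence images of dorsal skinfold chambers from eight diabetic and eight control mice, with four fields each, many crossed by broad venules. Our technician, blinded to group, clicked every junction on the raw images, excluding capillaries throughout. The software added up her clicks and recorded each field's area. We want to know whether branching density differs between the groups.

You can go straight to the usual comparison. Broad venules become a concern when a model trained on other image types traces them, because it may turn one vessel into a mesh and greatly overcount junctions. Your technician identified every junction herself, so no model had the chance to invent any.

For each mouse, divide total junctions by total imaged area. Compare the eight values per group, using Welch's t-test if their distributions are reasonable. Report the difference with its confidence interval, and state that capillaries were excluded.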